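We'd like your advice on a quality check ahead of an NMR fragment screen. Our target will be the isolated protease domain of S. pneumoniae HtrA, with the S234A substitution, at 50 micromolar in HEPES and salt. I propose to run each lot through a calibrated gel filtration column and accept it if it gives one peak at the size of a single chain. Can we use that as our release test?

You can, because a monomer is the correct expectation for this target. The construct that calls for extra work is the whole ectodomain, with the PDZ domain attached. There, S234A produces hexamers along with monomers while the wild type is monomeric, so the two must be compared and the resting state taken from the active protein. You are using the protease domain alone, and it stays a monomer when it carries S234A. A parallel wild-type preparation isn't needed for this size check.

Choose a resin that resolves proteins of a few tens of kilodaltons, and calibrate it in your screening buffer. Inject a fixed volume of each lot at or somewhat above your screening concentration. Compare the apparent mass with the calculated chain mass, including any tag, and run the peak on a gel to confirm purity and length. Treat material in the void volume as you would any aggregate, by repurifying the lot.

Keep your proposed test, and release lots that give one symmetrical peak at the monomer position.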